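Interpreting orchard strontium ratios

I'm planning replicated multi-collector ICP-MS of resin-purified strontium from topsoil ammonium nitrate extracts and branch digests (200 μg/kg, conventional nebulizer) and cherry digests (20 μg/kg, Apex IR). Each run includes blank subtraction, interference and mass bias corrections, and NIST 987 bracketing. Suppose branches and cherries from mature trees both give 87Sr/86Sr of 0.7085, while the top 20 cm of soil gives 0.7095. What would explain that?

Most likely the trees draw much of their strontium from below 20 cm, where the available pool has a lower ratio than the topsoil.

Mature cherry trees root well beneath your sampling depth, and soil layers often differ isotopically. Subsoil may be supplied by weathering carbonate, typically around 0.707–0.709, while the surface has lost carbonate or gained more radiogenic strontium from dust or some fertilisers. Irrigation water with a low ratio could also contribute. Uptake itself cannot explain the gap, because your mass bias normalisation removes any mass-dependent fractionation.

Could running the cherries tenfold more dilute through the Apex have shifted their ratio? The Apex recovers much of the signal through higher sensitivity, and with your corrections and NIST 987 bracketing, residual differences between introduction systems should be roughly in the fifth decimal place. Your gap of 0.001 is tens of times larger. Moreover, the branches were run at the same concentration and through the same nebulizer as the soil extracts, and they show the whole difference too. The offset is real.

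To locate the source, measure ammonium nitrate extracts down a profile to about a metre, along with any irrigation water, looking for values at or below 0.7085. For provenance work in this orchard, branches are a better reference for the fruit than topsoil is.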